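Checks that share a blind spot will corroborate each other's mistakes. Take the naming of freshwater bacteria from ribosomal sequences. If the reference alignment is slightly wrong, you can resample the data or change the tree algorithm and keep getting the wrong genus, because every calculation starts from those misplaced bases.

Or take a mouse in which gene targeting has accidentally left a normal copy next to the mutant one. In heterozygotes, Southern blotting and sequencing both look perfect. Neither can distinguish the leftover copy from the normal gene on the other chromosome, so both undercount.

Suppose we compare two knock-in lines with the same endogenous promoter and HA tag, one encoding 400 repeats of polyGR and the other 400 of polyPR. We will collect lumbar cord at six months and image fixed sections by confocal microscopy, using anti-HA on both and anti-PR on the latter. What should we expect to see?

Once again, apparently separate checks pass through one bottleneck, and whatever is lost there is lost to both. The fixed section takes the place of the alignment. If it displays too little polyPR, both antibodies will report none, and we will underestimate expression with misplaced confidence.

Reasoning alone cannot tell us which protein will be affected. That is a particular fact, known from limited evidence: expect cytoplasmic polyGR in neurons, and polyPR sections resembling wild type with either antibody. Do not count on the nuclear signal of short, overexpressed polyPR. Conformation may be responsible, but no staining fix has been shown.

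Establish expression first, therefore. Quantify transcripts with primers in an upstream exon junction and the shared tag. Extract unfixed cord in RIPA with 2% SDS and run a sandwich immunoassay for each repeat, controlled with wild type and the opposite line. Positive lysate beside blank sections means that polyPR is expressed and its location unknown.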